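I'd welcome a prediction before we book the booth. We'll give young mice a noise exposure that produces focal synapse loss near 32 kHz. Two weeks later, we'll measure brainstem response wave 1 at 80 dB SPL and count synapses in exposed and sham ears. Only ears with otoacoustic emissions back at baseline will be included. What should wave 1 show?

Lingering outer hair cell damage is the obvious concern, but your emission criterion deals with that.

I also paused over the single loud stimulus, since a powerful probe can obscure deficits that a modest one exposes. When loss is broad, after aging or long-past noise, wave 1 predicts counts better at 60 dB SPL than at 80, for reasons still unsettled. That benefit is tied to broad loss, however. Your lesion will be recent and focal, and under those conditions lowering the level doesn't improve prediction.

Expect a smaller average wave 1 at 32 kHz in exposed ears than in shams, with less difference at spared frequencies. Individual amplitudes will probably follow the counts only loosely, but your histology will supply the counts directly. Go ahead at 80 dB SPL and compare the groups as planned.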